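A microbiologist feeding benzene and nitrate to a freshly diluted community would naturally take rising nitrite to mean falling benzene. Yet nitrite can build up before benzene is touched, probably as other organisms use the medium's vitamins first.

An environmental chemist can be similarly misled by silicone strips used to sample tissue pollutants. The strips absorb polluted fat, in amounts that vary by organ, possibly with fat composition. Both readings include an uninvited contribution that repetition faithfully reproduces.

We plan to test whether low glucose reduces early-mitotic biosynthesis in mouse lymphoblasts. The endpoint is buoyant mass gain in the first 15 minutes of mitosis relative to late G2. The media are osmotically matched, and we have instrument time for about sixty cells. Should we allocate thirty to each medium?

Sample size cannot rescue a composite signal assigned to a single source, because the surplus survives averaging. Here the counterpart of stray nitrite or fat is mass acquired as mitotic cells swell, possibly as ions. It can exaggerate biosynthesis, and a change in swelling could masquerade as a nutritional effect.

Since swelling can raise this slope even when translation rises too, plan four groups: each medium with vehicle or the swelling inhibitor EIPA. Pilot 10 µM, maintained from one to four hours before mitosis, checking that swelling stops while G2 growth holds. Set replicate numbers from the scatter among inhibited cells, and reserve parallel cultures to confirm that EIPA leaves translation unchanged in both media.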